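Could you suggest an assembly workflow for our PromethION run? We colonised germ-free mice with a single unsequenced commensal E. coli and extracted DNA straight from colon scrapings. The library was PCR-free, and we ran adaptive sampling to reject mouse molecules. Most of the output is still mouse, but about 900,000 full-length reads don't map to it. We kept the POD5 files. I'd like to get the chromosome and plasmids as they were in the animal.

Before assembling, narrow those unmapped reads to the ones bearing Dam 6-methyladenine (6mA), which E. coli makes and mice do not. Adaptive sampling and mapping both depend on recognising mouse sequence, so poorly represented repeats can escape both, then form spurious circles or knot your graph. Calling Dam marks needs no bacterial reference.

Rebasecall with a matching 6mA model, keeping the MM and ML tags, and remap to the fullest mouse assembly, including mitochondria. At the Dam sites within each leftover read, count probabilities above 0.8 as M and below 0.2 as U. Keep reads with M + U ≥ 3 and M/(M + U) ≥ 0.5. These thresholds are provisional, so adjust them until the methylated peak passes and almost no mapped mouse reads do. Only then estimate depth, subsample and assemble.

Confirm that dam is present and that each plasmid is methylated and unlike mouse repeats. Look for small plasmids among the rejects. Supporting evidence is limited to older pores, so also assemble all unmapped reads and a size-matched random sample for comparison.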